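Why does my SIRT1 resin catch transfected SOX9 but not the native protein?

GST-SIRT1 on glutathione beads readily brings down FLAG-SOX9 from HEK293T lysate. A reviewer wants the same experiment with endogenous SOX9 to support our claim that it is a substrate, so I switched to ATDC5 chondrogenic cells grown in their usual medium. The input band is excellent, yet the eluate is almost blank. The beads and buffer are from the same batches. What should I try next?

Treat the living ATDC5 cells with nicotinamide. Their sirtuins may have stripped SOX9 of the acyl group your bait recognizes, leaving a product that blots normally but binds weakly. Overexpression may outrun that removal, so your FLAG result does not validate this lysate. Adding inhibitor at lysis is too late to recover what has gone.

1. Expose cells to 10 mM nicotinamide for 24 hours, with matched dishes receiving vehicle. This is the decisive step. Adjust the exposure according to viability and to SOX9 abundance and acylation.
2. Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors.
3. Spin at 14,000 × g for 10 minutes and save an input from each lysate. Turn to nuclear extraction only if SOX9 remains in the pellet.
4. Mix about 500 µg of each lysate with 30 µg of immobilized bait, and separately with GST-only resin. Rotate overnight at 4°C. Leave out NAD⁺, which would let the bait turn over its substrate.
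5. Wash five times in lysis buffer, elute in SDS sample buffer and blot.
6. Express each bound band relative to its matching input. If lost acylation was the obstacle, the treated sample should give the higher ratio, though its band may still be modest.
7. Immunoprecipitate SOX9 from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A. These preserve modifications, although their value during bait binding is untested. Probe for several acyl groups, since propionylation can rise while acetylation stays faint.

Support for this approach is narrow and qualitative, which makes your vehicle comparison essential. Also word your reply to the reviewer cautiously. Nicotinamide acts on many sirtuins, and the group that accumulates need not be one SIRT1 removes. Only a direct deacylation assay establishes that.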